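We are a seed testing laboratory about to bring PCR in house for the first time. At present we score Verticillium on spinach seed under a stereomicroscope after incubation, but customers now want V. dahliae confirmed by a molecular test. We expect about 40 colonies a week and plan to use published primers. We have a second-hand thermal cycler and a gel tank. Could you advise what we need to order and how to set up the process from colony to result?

I would screen boiled colony extracts weekly with the V. dahliae primers Df/Dr, then sequence positives. Lookalikes, especially Gibellulopsis nigrescens, can give the same 490 bp band, so it is only presumptive.

- Order primers (Df/Dr, ITS1/ITS4, A1f/A1r), hot-start master mix, Chelex, nuclease-free water, tubes, filter tips, agarose, buffer, stain and a 100 bp ladder. You also need two pipette sets, a microcentrifuge, freezer and gel viewer.
- Subculture colonies, boil a pinhead of mycelium in 100 µl of 5% Chelex for ten minutes, and spin.
- Use 1 µl per 25 µl reaction with the published cycling, including positive, water and extraction controls.
- Check negatives with universal ITS primers, re-extracting failures with a kit.
- Send ITS1/ITS4 products from positives for sequencing and compare with authenticated references. Exclude V. longisporum, which ITS can miss, by its 310 bp A1f/A1r band.

Before reporting results, validate against known V. dahliae, G. nigrescens and V. isaacii, since cross-reaction may depend on your conditions. Run gels in a separate room, because carryover causes false positives.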